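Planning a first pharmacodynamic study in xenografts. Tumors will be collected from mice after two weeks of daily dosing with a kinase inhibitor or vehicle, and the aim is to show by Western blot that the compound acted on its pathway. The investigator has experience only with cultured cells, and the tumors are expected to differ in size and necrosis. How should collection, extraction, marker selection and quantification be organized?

I would build the study around the time between the last dose and collection, because phosphorylation can recover within hours. Take about five or six mice per group at the expected peak exposure, often 2 hours, and another set at 24 hours, with matched vehicle controls and plasma for drug levels. If possible, add a single-dose cohort, since two weeks allows feedback adaptation and may leave little tissue in responders.

Handle one mouse at a time, alternate groups, and freeze tissue in liquid nitrogen within a minute or two of euthanasia, as ischemia quickly alters phosphorylation. Trim away skin and obvious necrosis, freeze several 30 to 50 mg pieces of viable rim in prelabeled tubes, and fix a cross-section in formalin. Record tumor weight and collection time, and practice on a spare tumor first.

Pulverize the tissue frozen or bead-homogenize it cold in 10 to 20 µL of RIPA per mg, with fresh protease and phosphatase inhibitors. Sonicate briefly, spin at 14,000 g for 15 minutes at 4°C, and avoid the fat layer. Measure protein by BCA, aliquot, and load 20 to 30 µg. Hot SDS lysis is a good alternative if phosphosignals prove labile.

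Choose a direct substrate as the primary marker, plus one downstream marker, each with its total protein. The kinase's own phosphorylation can mislead, since some inhibitors increase it. Validate the antibodies on treated and untreated cultures of the same line. Prefer rabbit primaries, because anti-mouse secondaries detect endogenous IgG at 50 and 25 kDa, and remember that mouse stroma contributes to most signals.

Run each tumor separately, with groups mixed across gels and a pooled reference on each. Within the linear range, quantify phospho relative to total protein for each marker, checking loading with a total protein stain. Also plot each band separately against the stain, since a falling total inflates the ratio. Sustained treatment with some ATP-competitive AKT or ERK inhibitors can lower the kinase itself in cultured cells, so check whether your target stays level in tumors. Plot each mouse as one point and analyze log ratios. Set necrosis exclusions beforehand using H&E, and turn to immunohistochemistry if viable tissue is too patchy for lysates.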